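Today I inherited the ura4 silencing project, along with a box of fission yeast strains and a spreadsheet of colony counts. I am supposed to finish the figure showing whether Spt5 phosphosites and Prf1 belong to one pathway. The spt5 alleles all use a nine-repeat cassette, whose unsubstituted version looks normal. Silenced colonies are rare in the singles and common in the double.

Nine repeats is half the native number, so I am really looking at three mutations. Shortening could create this synergy within one pathway while leaving the control and the phosphosite single unchanged. I cannot tell from these counts.

I will order all eighteen repeats substituted, integrate them at spt5, and score replicates of the four genotypes at both lengths. With single frequencies a and b, I expect a + b − ab for independence and roughly the larger value for epistasis. The eighteen-repeat double will decide my figure, provided the error bars separate those predictions.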